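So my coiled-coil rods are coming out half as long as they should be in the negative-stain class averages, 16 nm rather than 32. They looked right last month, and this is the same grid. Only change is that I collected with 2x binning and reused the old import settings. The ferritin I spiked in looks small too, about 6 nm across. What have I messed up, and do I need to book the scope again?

You've almost certainly imported with the unbinned pixel size, and you don't need the scope again. Binning by two doubles the Å per pixel, so the old value halves every measurement. Your ferritin confirms it, as it should be about 12 nm across.

- Reimport the micrographs with twice the old pixel size.
- Redo CTF estimation, since the previous fits used the wrong scale.
- Repick, extract with a box of about 48 to 64 nm, and rerun 2D classification with a mask of around 40 nm.

Ferritin should return to 12 nm and the rods to 32 nm. Save a separate import preset with the binning in its name for next time.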